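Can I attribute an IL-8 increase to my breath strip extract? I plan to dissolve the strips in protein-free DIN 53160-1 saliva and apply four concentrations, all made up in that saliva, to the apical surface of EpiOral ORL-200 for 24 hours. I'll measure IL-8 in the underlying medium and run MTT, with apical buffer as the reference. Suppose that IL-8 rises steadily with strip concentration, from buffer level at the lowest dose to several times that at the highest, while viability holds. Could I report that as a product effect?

Yes, that would be the right reading.

The setting in which such a curve misleads is a primary oral epithelial monolayer in EpiLife. There, 5–20% protein-free saliva is enough to raise IL-8 in a dose-dependent way, to as much as about 15-fold, with MTT unaffected. Adding more extract to those cultures usually means adding more saliva, and the two effects become tangled.

You are using ORL-200, where this saliva gives no consistent IL-8 increase over apical buffer, even undiluted. The reason for the difference between models is unsettled, but your conclusion doesn't depend on it. Your doses also share the same vehicle, so the amount of strip is what changes along the curve.

You can follow the ordinary procedure.

1. Equilibrate the tissues according to the supplier's instructions, and assign replicate inserts to buffer, each strip concentration and your usual positive control.
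2. Apply the same apical volume to every insert, and use equal volumes of medium underneath, so that concentrations are comparable.
3. Collect the medium at 24 hours, then run MTT on the same tissues. This tells you whether the IL-8 release occurs at doses that leave the tissue viable.
4. Read IL-8 against a standard curve. Dilute and repeat any sample above its range, and correct for that dilution.
5. Divide each tissue's value by the buffer mean to obtain its fold change. Average duplicate assay wells first, because the insert is the replicate.
6. Test for a trend across concentrations, and compare doses with buffer using a correction for multiple comparisons. Show the individual values and viability alongside.
7. State the tissue model, saliva recipe and exposure time in your methods.

If the curve looks as you describe, report that the breath strip extract increases IL-8 release dose-dependently in ORL-200 at noncytotoxic concentrations.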